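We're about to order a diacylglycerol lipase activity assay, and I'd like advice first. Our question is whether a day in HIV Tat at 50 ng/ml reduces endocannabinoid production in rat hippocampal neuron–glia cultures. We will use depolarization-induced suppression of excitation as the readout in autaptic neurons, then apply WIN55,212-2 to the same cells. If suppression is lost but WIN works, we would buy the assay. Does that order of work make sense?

Apply 2-AG and THC to treated and control cultures before buying anything. In rat hippocampal cultures, at least one kind of Tat blunts both at excitatory synapses while WIN's curve stays put, so your rule could blame production for a receptor problem. Other labs' results are mixed, which makes checking your own cells necessary. Run 2-AG curves at 0.5 Hz that span EC50 values near 0.4 µM (control) and 1.6 µM (Tat), and give 0.1–1 µM THC at 0.1 Hz. If either response weakens, postpone the order and investigate that loss first.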